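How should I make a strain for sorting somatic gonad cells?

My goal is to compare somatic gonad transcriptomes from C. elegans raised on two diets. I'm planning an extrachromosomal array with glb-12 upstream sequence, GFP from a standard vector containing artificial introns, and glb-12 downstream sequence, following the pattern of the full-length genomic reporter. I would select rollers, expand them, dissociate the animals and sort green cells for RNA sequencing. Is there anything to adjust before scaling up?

A sorted transcriptome represents whichever cells were fluorescent, so everything depends on GFP being expressed in the somatic gonad. With glb-12 flanks on an array, that takes the gene's native introns as well. The genomic reporter contains them and your construct does not. You could grow flasks of rollers and then collect very little, or sequence other cells that drift into the gate. I can't promise that the vector's artificial introns will fill the role.

You can keep your construct, because the native introns give usable expression when injected as separate DNA fragments, possibly by placing enhancers near the promoter as the array forms.

1. Run three short PCRs on wild-type genomic DNA to obtain intron 1, introns 2 and 3 in one piece, and intron 4. Purify the products and use all three.

2. Amplify your GFP cassette with both flanks as a linear product. For a fluorescent label, I would start at the 50 ng/µL used for sensors.

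3. Add the roller marker and the intron products. Aim for 2–6 ng/µL of fragments. Using 2 ng/µL of each satisfies that range whether you count them individually or together.

4. Make a companion mix with carrier DNA replacing the fragments, so that the totals match, and inject both. This also shows how your GFP performs with only its artificial introns.

5. Keep three independent lines from each mix. Mount about ten intact animals per line, at the stage you will harvest, and look directly at the somatic gonad. Rolling tells you only that the array is there. Note any other green tissues too, since the sorter will collect those cells as well.

Put the diet experiment after this check, and expand the line with the most consistent and specific somatic gonad fluorescence for your sort.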